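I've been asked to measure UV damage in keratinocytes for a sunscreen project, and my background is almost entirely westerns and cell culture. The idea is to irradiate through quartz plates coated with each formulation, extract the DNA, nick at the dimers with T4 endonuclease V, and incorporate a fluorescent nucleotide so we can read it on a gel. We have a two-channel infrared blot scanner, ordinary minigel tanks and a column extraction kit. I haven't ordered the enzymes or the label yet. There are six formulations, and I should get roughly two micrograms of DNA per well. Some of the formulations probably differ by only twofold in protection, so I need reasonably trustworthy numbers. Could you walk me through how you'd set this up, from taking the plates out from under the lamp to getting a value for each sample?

Put the plates on ice, rinse with cold PBS and lyse immediately to stop repair. Column-extract gently, including unirradiated and vehicle-only controls.

Incubate 300 ng with and without excess T4 endonuclease V for 30 minutes at 37°C. Include endonuclease IV in both, because the cut ends need cleaning before extension. Label with polymerase I, dNTPs and a polymerase-compatible 800-channel dUTP, starting with 30 minutes at 16°C. Stop with EDTA.

Pass reactions through P30 gel-filtration spin columns, since some dye-dUTPs contain fluorescent impurities that run with DNA. Yours may not, but skip this only if unpurified no-polymerase and no-DNA controls are blank where DNA runs.

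Run on 0.8% agarose with Orange G, then counterstain with SYTO 60. Divide 800 by 700 signal and subtract the value without endonuclease V.

First run a UV dose series to find the linear range and convert signals to transmitted dose. Compare formulations at 2 mg/cm² in three independent experiments. If twofold doses aren't distinguishable, use a cyclobutane dimer ELISA.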